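When does a background ingredient stop being background?

Chemists commonly link sugars to alcohols through phosphate with pyridine as the solvent. With reactive sugars, its enormous excess lets it attack the activated sugar, diverting material into an unwanted salt. A bulkier solvent, lutidine, hinders that attack.

Microbiologists use phosphate to steady the pH of mildly acidic broth. A concentration harmless by itself can make organic acids far more inhibitory to a bacterium, possibly by raising ionic strength. Both ingredients are supplied in bulk for one job and end up doing another.

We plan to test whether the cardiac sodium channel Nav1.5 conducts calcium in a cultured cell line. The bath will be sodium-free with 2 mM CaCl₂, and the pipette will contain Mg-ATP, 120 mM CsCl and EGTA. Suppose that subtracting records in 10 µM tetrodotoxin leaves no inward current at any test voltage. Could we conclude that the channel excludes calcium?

One supporting ion outnumbers the ion of interest sixty to one. At such odds, even a slight tendency to participate can rival the process under study.

| Case | Bulk ingredient | Intended job | Additional effect |
|---|---|---|---|
| Synthesis | Pyridine | Dissolving reactants | Consumes sugar |
| Culture | Phosphate | Holding pH | Strengthens inhibition |
| Recording | Caesium | Blocking potassium channels | Exits through sodium channels |

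The last entry is a known channel property that analogy alone could not supply. Since tetrodotoxin blocks caesium exit along with calcium entry, both appear in the difference trace. A channel that passes calcium could therefore seem to exclude it.

Absence cannot be established with caesium or potassium inside. Complete masking occurs in mouse apical myocytes and is plausible, though unconfirmed, in this line. Repeat with 150 mM impermeant N-methyl-D-glucamine, 4 mM Mg-ATP and 5 mM EGTA, titrated to pH 7.3 with HCl. Hold at −100 mV and step from −90 to −25 mV. If calcium entry was concealed, an inward difference current should emerge.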